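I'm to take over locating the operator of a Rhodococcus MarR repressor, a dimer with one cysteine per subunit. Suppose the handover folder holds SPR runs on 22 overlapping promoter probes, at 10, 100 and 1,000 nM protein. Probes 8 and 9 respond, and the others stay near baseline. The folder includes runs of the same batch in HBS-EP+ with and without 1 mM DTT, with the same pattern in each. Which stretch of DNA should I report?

First I need to know whether I can take the pattern at face value. A regulator with a cysteine can, when oxidized, respond strongly all along a promoter, so that its real sites show only with reductant. That would be my concern if every probe had responded and the only data came from plain HBS-EP+.

Here most probes are blank, and the same two stand out whether or not DTT is present. The comparison that would expose the problem is already in the folder, so I can analyze the standard runs as they are.

I'll take the reference-subtracted response late in each injection and divide it by that probe's theoretical maximum. For one dimer per probe, that maximum is the captured DNA response × (dimer mass/probe mass) × 0.78. Multiplying the ratio by 100 gives %Rmax, which allows for unequal DNA capture.

Then I'll align probes 8 and 9 and look for an inverted repeat in the sequence they share. I'll report that overlap as the region containing the binding site.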